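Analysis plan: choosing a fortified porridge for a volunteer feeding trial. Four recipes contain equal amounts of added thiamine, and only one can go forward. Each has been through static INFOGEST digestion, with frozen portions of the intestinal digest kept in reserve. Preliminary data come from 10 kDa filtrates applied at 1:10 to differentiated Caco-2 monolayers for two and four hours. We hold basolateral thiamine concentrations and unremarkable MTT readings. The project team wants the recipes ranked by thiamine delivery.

Basolateral thiamine comes both from transport through cells and from passage between them. A 10 kDa filtrate lacks intact enzymes, yet at 1:10 it can sharply lower transepithelial electrical resistance (TEER) without affecting MTT. The existing data could therefore favor whichever porridge loosens the barrier most. We will base the ranking on new measurements using 3 kDa filtrates.

1. We will digest each recipe afresh alongside water and process all digests identically.
2. We will centrifuge at 4,500 × g for 10 minutes, then spin the supernatant through a 3 kDa membrane at 4,000 × g for 60 minutes, both at 4°C. Filtrates will pass through a 0.22 µm filter and be stored at −80°C.
3. We will assay thiamine before and after ultrafiltration, because unequal losses could change the ranking.
4. We will apply filtrates to washed monolayers at 1:10 in serum-free, phenol red-free DMEM. DMEM contains thiamine, so if it masks our signal, we will revalidate the barrier in a simpler buffer.
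5. We will pilot every recipe at both times, reading TEER immediately before and after exposure. Medium-only controls will account for washing. Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).
6. We will require normalized TEER and viability to reach 80% of control. A failing water digest points to digestive fluids, while failure of a porridge alone points to the food. Either calls for further dilution. We will use 1:5 only if every recipe passes at that strength.
7. We will rank background-corrected thiamine transport at one dilution and time that all recipes pass, reporting filtration recovery alongside it.

Evidence for this preparation covers few foods, and findings elsewhere are mixed. Recipe selection will therefore wait for our own barrier checks.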